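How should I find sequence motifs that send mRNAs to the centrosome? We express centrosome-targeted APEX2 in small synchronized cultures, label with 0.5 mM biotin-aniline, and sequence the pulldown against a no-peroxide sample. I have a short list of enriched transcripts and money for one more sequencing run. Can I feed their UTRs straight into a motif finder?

Your reads come from RNAs tagged by short-lived probe radicals made near the enzyme. At 0.5 mM, a dose borrowed from proteomics, few RNAs get tagged, so small cultures can give a noisy list. Any motif search inherits that noise.

Spend the remaining run on cells loaded with 5 mM biotin-aniline for 30 minutes at 37°C and pulsed with 1 mM peroxide for 10 seconds. Quench and extract straight away. Expect more RNA with similar spatial selectivity and little harm from the probe alone. Stay with aniline, since concentrated biotin-phenol pulls in distant transcripts that would dilute your motif.

The evidence is limited to HEK293T, so first try both aniline doses by RT-qPCR. Go ahead if recovery of a centrosomal message such as PCNT improves without its ratio to a nuclear RNA falling.

Also sequence cytosolic APEX2 labeled the same way, because a no-peroxide comparison lets ordinary cytosolic RNAs pass as hits. Choose your threshold by ROC analysis of known positives and negatives, verify new hits by single-molecule FISH, and then search the UTRs.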